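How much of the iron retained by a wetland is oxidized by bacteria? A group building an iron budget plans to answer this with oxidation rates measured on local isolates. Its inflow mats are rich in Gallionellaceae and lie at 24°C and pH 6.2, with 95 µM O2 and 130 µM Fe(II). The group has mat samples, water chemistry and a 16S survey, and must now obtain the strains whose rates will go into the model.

The rates will describe the wetland only if the isolates represent it, and that depends on conditions where cells accumulate in the enrichment tube. Semisolid medium over FeS selects for much lower oxygen and iron than these mats experience. In liquid over a flat plug, cells settle with their oxides onto nearly oxygen-free FeS. The essential measure is therefore to provide an FeS-free shelf and reproduce field chemistry on it.

First, match the medium to the inflow's Na, K, Mg and Ca, and check conductivity. Include about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity using bicarbonate and CO2.

Let 1–2 mL of sterile medium with 0.5% agarose solidify for 30 minutes in a 10 mL screw-cap tube. Autoclave a 1:1 mixture of FeS suspension and medium containing 1.3% agarose. With the tube held at 45°, set 0.5–0.8 mL on one side, keeping part of the base exposed. Cover with 4 mL of agarose-free medium. Retain an air headspace, since reducing it to field oxygen levels would probably starve the shelf.

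Monitor uninoculated tubes for two weeks, measuring shelf O2 by microelectrode and Fe(II) colorimetrically. If they miss the mat values, try another plug size or liquid depth.

Next, inoculate with 100 µL of mat diluted 10^-4 to 10^-6, and incubate in darkness at 24°C for 14 days. Collect the shelf precipitates and rank tubes by the qPCR ratio of Gallionellaceae to total bacterial 16S copies, which is not a cell fraction. Pass the best through three or four dilution series to 10^-7 and verify purity.

Finally, compare the isolates with the field survey before measuring rates. The approach has been tried at few sites and can miss the dominant lineage, in which case the budget should state that its rates come from less abundant members.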